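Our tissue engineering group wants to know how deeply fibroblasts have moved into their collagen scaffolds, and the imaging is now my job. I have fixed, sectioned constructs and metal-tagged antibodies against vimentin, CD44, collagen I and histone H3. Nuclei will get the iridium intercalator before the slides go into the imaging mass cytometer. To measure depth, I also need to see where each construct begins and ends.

The obvious choice is a general stain such as silver nitrate, but after iridium it can produce flakes carrying both metals, even at 10 µM. A flake deep in an empty scaffold could look like a migrating cell's nucleus. Deleting the silver data would not erase its iridium signal, so these slides will get no silver.

My finishing sequence after the antibodies will be two washes in Tris-buffered saline, intercalator for ten minutes, buffer for five, a quick dip in doubly distilled water and a night drying at room temperature.

Collagen I should show the scaffold, while vimentin and CD44 fill in the cells. I will convert each channel to (intensity − P0.5)/(P99.5 − P0.5), where P denotes that channel's percentile, clip at zero and one, and average those with good staining. This gives me the construct's edge and, with iridium, the input for segmentation. I will check the deepest nuclei against histone H3 especially carefully, since the conclusion leans on them.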